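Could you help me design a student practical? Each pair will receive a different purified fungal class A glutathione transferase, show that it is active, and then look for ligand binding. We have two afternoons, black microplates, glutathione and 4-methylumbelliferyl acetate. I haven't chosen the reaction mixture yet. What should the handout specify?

Be careful about handing everyone the same single mixture when their proteins differ. Candidates whose needs lie far from a standard setting underperform. Mass spectrometrists see this when the default collision energy, fine for many peptides, wrecks the informative fragments of others.

Your equivalent is the glutathione level. If everyone adds it, some pairs may conclude that a perfectly good protein is dead.

These enzymes can cleave the ester slowly without glutathione. Adding it speeds up certain isoforms, while others become undetectable, probably because it competes for an overlapping site. On the first afternoon, have every pair test 2 µM enzyme with 200 µM ester in 30 mM Tris-HCl, pH 8.0, both without glutathione and with 5 mM. Each condition needs its own enzyme-free blank and an hour of readings. Tell them that beating the blank in either shows activity. On the second afternoon, leave glutathione out and have them measure how ligands inhibit cleavage.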